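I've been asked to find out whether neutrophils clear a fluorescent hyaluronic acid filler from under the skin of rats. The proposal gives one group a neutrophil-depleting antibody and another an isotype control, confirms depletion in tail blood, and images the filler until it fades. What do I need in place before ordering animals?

I need a plan for overlapping curves. In young mice, a subcutaneous hyaluronic acid cryogel degrades almost normally under an antibody regimen that nearly empties the blood of neutrophils. Yet roughly a sixth of the implant's neutrophils remain, and disabling the phagocyte oxidase almost stops breakdown. That is established for one gel and regimen, so my rats need their own counts.

I'll collect filler and surrounding tissue from both groups on day 1 and near the control half-life, using a neutrophil stain that the depleting antibody can't mask. If only controls have neutrophils, I'll confirm absence throughout degradation with an independent marker.

If some remain, I'll need to disable the oxidase and, separately, follow degradation through irradiation and marrow recovery, with both procedures adapted for rats. Both also affect macrophages, so neither a stall nor a delay would name the cell. That takes lineage-specific loss of function.

I'll order enough animals for tissue counts now, and report the neutrophils' role as unresolved if the filler fades normally with any still there.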